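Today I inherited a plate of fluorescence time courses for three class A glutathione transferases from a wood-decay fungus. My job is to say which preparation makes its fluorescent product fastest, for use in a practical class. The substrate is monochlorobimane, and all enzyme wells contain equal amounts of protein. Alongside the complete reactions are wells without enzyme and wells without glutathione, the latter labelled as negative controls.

I will subtract the enzyme-free slope from each complete reaction's initial slope and rank the differences. Do the glutathione-free wells need their own activity score? They would with 4-methylumbelliferyl acetate, since this enzyme class can hydrolyse that ester unaided, and glutathione can either speed or suppress the reaction. Here the substrate is monochlorobimane, which lights up by forming a thiol conjugate. Glutathione is a required reactant, so leaving it out gives a valid negative control. I can keep the labels and recommend the fastest preparation.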